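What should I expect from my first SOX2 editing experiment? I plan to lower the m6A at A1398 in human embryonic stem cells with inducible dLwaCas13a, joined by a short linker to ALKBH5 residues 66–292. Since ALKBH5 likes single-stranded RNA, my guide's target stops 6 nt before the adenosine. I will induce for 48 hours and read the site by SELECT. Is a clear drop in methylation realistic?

Best answer: You may well see no change. At this site, with this editor, guides covering the adenosine can lower methylation where guides beside it fail, despite ALKBH5's preference for single strands. The reason is unsettled.

Try a 28-nt spacer complementary to positions −14 to +13, counting A1398 as 0. The best position isn't established, so also make a second covering spacer shifted by a few bases. Don't expect complete removal. Keep whichever gives more SELECT product after normalising to SOX2 abundance, provided the inactive H204A fusion doesn't reproduce the gain.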